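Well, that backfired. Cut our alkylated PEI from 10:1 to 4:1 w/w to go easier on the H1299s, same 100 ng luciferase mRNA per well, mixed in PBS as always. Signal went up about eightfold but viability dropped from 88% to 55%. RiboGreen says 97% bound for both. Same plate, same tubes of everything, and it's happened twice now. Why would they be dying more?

My best bet is that the 4:1 complexes are aggregating in PBS. Keeping particles apart can take more polymer than binding the RNA does, and with less of it they can clump and settle onto the cells. That would deliver much more polymer and RNA per cell, explaining both the signal and the deaths. RiboGreen only reports whether RNA is accessible to dye, so both can read 97% despite very different sizes. A strongly positive zeta potential wouldn't rule out clumping either.

The other possibility is that looser complexes release more mRNA inside the cells and trigger an innate immune response, especially if the RNA is unmodified or contains dsRNA.

On your next plate, compare both ratios mixed in PBS and in 20 mM HEPES with 5% glucose, pH 7.4, each added after ten minutes. Also mix 4:1 in acetate at about pH 5.4, with salt matched to PBS, since extra protonation helps particles repel. Include buffer-only and polymer-only wells. Check for micron-sized particles by DLS if you can, or look for specks on the cells under the microscope. If acid or low salt removes the aggregates and restores viability at 4:1, size is the likely cause, though buffers can change more than size. If particles are small and cells still die, try purified, N1-methylpseudouridine mRNA.

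The easiest fix is to return to 10:1, or try 6:1 to 8:1 if those stay dispersed. Acidic mixing can cost a lot of expression. If you need the extra signal, try 4:1 in PBS at 12.5, 25 and 50 ng, or change the medium after four hours, but expect aggregates to vary more between runs.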